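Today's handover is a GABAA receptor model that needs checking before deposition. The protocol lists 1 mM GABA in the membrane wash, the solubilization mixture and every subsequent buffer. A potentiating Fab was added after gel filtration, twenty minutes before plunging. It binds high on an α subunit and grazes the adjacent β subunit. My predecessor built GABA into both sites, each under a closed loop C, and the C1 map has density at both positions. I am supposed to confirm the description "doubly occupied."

GABA was in the buffers from the membrane wash onward, long before the Fab appeared. That decides how much I need to make of the small β contact.

Had the Fab met unliganded receptor, I would be following that β subunit round to its loop C. A potentiator can apparently close the pocket of a subunit it touches from quite far away, so agonist added afterward may fail to get in despite a generous concentration. The evidence for that is limited, but it would have been reason to question this particular site and ask for grids made in the reverse order.

Here both pockets had the whole purification in which to fill, and free GABA was never withdrawn. The Fab bound a receptor that was already loaded. I have no reason to expect a vacancy or to request another sample.

I'll do my normal validation of density fit, ligand geometry, contacts and B factors relative to neighboring residues. If those are sound, both ligands stay and I'll approve "doubly occupied."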